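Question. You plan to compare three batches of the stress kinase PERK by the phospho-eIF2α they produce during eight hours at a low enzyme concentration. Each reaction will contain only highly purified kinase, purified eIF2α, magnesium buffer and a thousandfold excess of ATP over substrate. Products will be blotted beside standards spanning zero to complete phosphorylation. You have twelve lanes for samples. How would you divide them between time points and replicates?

Model answer. Running out of ATP is the obvious concern in a long incubation, but the large excess removes it.

The design also relies on one late reading of a mild, continuous input. Responses to such inputs often wane, probably through feedback, so an endpoint can understate what came before. In chronically stressed cells, phospho-eIF2α can look unchanged while the stress response remains slightly active.

For the signal to fall back, though, something must remove the phosphate or replace the protein. These tubes have no phosphatase, no protein turnover and no gene expression. Even if the kinase slows, the product already made stays, and the endpoint records the total.

No lanes are therefore needed to catch an early peak. I would run three independent reactions per batch and three without kinase, stop all twelve at eight hours, and quantify them against the standards.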